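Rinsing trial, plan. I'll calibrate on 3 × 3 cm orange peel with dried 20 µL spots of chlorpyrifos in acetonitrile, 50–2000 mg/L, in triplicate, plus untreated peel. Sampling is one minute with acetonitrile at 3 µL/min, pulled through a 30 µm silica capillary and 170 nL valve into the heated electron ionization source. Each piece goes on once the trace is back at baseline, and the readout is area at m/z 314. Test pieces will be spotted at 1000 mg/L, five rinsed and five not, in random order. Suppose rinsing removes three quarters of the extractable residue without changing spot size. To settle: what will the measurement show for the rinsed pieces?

Each test spot starts with 20 µg of chlorpyrifos. Removing three quarters of the extractable residue leaves the equivalent of about 5 µg, or a 250 mg/L spot, comfortably inside the calibration range and five times the lowest standard. Standards and test pieces share the same peel, spot size and sampling time, so the probe should collect a similar fraction from each. Untreated peel shows any background at m/z 314.

Could chlorpyrifos held in the tip, capillary, valve or source inflate a rinsed piece run after an unrinsed one? It would have to stay hidden while the trace was at baseline and then emerge with the next sample. At 3 µL/min, the 170 nL valve is swept about every three to four seconds, and even a metre of the capillary holds only about 0.7 µL. Chlorpyrifos dissolves readily in acetonitrile, the source is heated, and the next sample brings no stronger solvent to dislodge anything. Slow release would appear as a tail, which waiting for baseline already handles. Random order also spreads any small remainder across both groups. Carryover is therefore too small to disturb a fourfold difference.

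The rinsed pieces should give clear m/z 314 signals with background-corrected areas roughly a quarter of those from unrinsed pieces, given a linear calibration. They should read near 250 mg/L against about 1000 mg/L, showing about 75% removal, with ordinary scatter between pieces.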